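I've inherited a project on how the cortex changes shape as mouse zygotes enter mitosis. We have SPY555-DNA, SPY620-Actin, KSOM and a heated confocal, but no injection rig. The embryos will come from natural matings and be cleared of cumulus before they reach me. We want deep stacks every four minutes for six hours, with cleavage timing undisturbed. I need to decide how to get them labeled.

That many stacks leaves little light to spend on each, so labeling has to be efficient. Yet the cells come wrapped in something that I'd normally overlook because small molecules pass through it. Whether a molecule can cross a layer and whether it labels well with that layer present are separate questions. When the second goes unasked, people tend to compensate with more stain or more illumination.

My wrapping is the zona pellucida. If I leave it and push the dyes or laser instead, I risk disturbing the very division I want to describe.

Mouse zygotes are reported to label far better with this pair once the zona is gone. I couldn't have deduced that, and it rests on qualitative observation, with no telling whether the acid or the missing coat is responsible. It's still the first thing to try.

I'll move a few embryos at a time into acid Tyrode's, lift them out the moment the zona disappears, and rinse gently through KSOM. Staining will take 1.5 hours in 500 µL without oil, at 1:1,000 for DNA and 1:2,000 for actin. Unstained zona-free controls will help check timing, and I'll find the lowest workable exposure on embryos stripped and stained just like the experimental ones.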